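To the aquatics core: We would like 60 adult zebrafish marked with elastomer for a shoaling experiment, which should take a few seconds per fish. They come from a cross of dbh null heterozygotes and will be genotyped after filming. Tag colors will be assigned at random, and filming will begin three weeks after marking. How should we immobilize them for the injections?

Tag color can influence social preference, but random assignment keeps it from being systematically tied to genotype. Our concern is that one sedation protocol must suit a mixture of animals that we cannot tell apart. A method chosen for the majority can cost you a vulnerable minority while appearing to work well. Here that minority is about fifteen homozygotes, whose loss would leave you filming mostly controls.

Although they develop normally, adult dbh homozygotes often die after standard tricaine anesthesia at 0.16 mg/ml. They survive 0.08 mg/ml, an empirical figure with no known explanation. They also sometimes die during or shortly after mating, so please schedule no crosses before filming.

We will use buffered tricaine at 80 mg/L for all 60, starting with the first. Each will be tagged once it loses balance and ignores a gentle pinch while still breathing regularly. Any that stays responsive will recover untagged while we consult the veterinarian, and the bath will stay at half strength.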